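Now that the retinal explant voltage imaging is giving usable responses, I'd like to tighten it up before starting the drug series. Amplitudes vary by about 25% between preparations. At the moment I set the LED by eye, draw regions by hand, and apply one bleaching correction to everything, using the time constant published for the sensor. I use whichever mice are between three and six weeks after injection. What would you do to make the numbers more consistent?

I'd replace the published bleaching constant first, since bleaching depends on your illumination and tissue. A value from laser-lit single cells can be far off for a tissue average, which includes background fluorescence. Interleave unstimulated sweeps, fit the correction for each explant, and check that it flattens a sweep left out of the fit.

Next, fix the LED power with a meter at the sample, and keep exposure, temperature and dark adaptation constant, because the excitation light also stimulates the retina. Define regions by a fixed rule on the resting image, and calculate ΔF/F after background subtraction. Narrow the expression window to about four to five weeks, balancing it across groups.

A 25% spread between preparations is fairly ordinary, so your biggest gain will come from making each explant its own control. Record a stable baseline, drug and washout, and express responses relative to baseline. Include time-matched vehicle runs to measure rundown, and count animals as your replicates.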